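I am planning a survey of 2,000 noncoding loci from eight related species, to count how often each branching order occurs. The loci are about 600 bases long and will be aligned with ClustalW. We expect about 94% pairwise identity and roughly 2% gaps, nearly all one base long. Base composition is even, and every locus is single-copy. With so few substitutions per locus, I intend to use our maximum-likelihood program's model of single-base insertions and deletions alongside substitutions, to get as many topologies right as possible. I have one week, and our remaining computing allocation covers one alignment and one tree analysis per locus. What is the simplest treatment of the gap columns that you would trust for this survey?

The case for using gaps is that your loci are short. A typical pair differs at about 600 × 0.06 = 36 sites, and short internal branches may carry few substitutions or none. Roughly 600 × 0.02 = 12 gap positions could therefore add useful information.

Several possible objections fall away. Single-copy loci make paralogy unlikely, even composition gives little reason to fear compositional bias, and 94% identity rules out serious saturation. Your model would overcount long indels as multiple events, but nearly all of yours are one base long.

The harder question is whether the gaps are independent evidence. ClustalW aligns along a rough guide tree, retains early gaps, and favors placing new gaps where others already lie. Nearby independent indels can thus become one apparently shared event. An indel model takes that placement as observed and, because indels are rare, gives it considerable weight.

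High identity should make most placements correct, but that does not settle the matter. Gaps will decide the topology mainly where substitutions are indecisive, which is also where the guide tree is least reliable. One or two misplaced gaps could then favor its branching order. Across 2,000 loci, such a bias would not average away, so you could resolve more trees while distorting the frequencies you want. Your allocation leaves no room to test this with alternative alignments.

Deleting gapped columns would discard usable bases in the other species, with little benefit at this divergence.

I would keep the columns, treat the gaps as missing data, and use a substitution-only model. Record effectively zero-length branches as unresolved so that arbitrary resolutions stay out of your counts. I expect many partly resolved trees, and am fairly confident this is the safer treatment for counting topologies, though less sure that it maximizes the number recovered correctly.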